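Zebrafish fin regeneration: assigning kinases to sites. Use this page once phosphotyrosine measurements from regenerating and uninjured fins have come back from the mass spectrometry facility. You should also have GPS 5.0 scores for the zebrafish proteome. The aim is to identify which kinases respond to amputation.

Most people reach for the strictest cutoff, but in human data this makes even distantly related GPS tyrosine kinases overlap more.

1. Build sets of known phosphotyrosines at 15%, 9% and 4% false-positive rates, because the trend needs remeasuring in fish.
2. Calculate intersection over union for each kinase pair, since values from about 0.5 mark kinases best reported together.
3. Compare kinases per site at 4% with database listings, because top scores may favour well-studied sites.
4. Choose the adequately covering cutoff with the fewest overlapping kinases, so that responses can be told apart.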